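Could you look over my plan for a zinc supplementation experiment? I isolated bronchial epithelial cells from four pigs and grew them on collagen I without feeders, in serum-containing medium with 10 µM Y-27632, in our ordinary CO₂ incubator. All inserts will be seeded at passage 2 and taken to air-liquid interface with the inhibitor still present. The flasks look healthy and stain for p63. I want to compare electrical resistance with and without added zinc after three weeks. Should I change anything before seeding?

Resistance in pig airway cultures can depend on the oxygen used during expansion. After about 30 feeder-free passages in ambient oxygen, healthy-looking cells almost always detach at air-liquid interface, which is why long expansions belong at 2% O₂. Your inserts use passage 2 cells with Y-27632, where expansion oxygen matters little, so go ahead in your ordinary incubator. Seed 200,000 cells/cm², allow two to four days for confluence, then feed from below, keeping the inhibitor. Subtract blank resistance, multiply by membrane area, and compare zinc with control within each pig.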